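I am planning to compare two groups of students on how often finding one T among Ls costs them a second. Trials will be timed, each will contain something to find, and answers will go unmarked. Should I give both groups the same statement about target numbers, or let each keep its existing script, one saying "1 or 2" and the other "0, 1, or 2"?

The cost is measured from a single-target baseline, and that baseline can shift while pair detection stays put. I will be calculating P(easy found alone) × P(hard found alone) − P(both found), so any gain on lone targets counts as extra cost.

That makes the existing scripts a poor choice. Students who hear "1 or 2" stick with an apparently empty display longer and find more lone Ts, while doing about equally well on pairs. Wording is the likely reason, and I could easily mistake its influence for a difference between my groups.

Which sentence do I want, then? Mentioning zero is misleading when nothing is empty and might depress the baseline, so I can't assume that the smaller score is truer. Randomising the scripts would tell me whether wording moves the estimate, but I would still have to choose the expectation I mean to study.

I am interested in people who know there is something to find. I'll tell everyone "1 or 2", quote it in the methods, and inspect lone and pair accuracy separately before interpreting any group difference.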